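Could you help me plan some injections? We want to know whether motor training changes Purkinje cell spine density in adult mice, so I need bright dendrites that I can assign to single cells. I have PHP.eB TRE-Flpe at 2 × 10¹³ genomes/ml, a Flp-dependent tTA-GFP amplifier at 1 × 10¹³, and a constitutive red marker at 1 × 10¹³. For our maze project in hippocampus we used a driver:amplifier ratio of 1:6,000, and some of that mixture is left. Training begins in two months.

Make fresh mixtures centred on 1:30, and pilot them before training begins. That is 200 times more driver than your leftover mixture supplies. An infected cell stays dark until leaky Flpe recombines an amplifier and starts tTA feedback. The chance of this depends on genome copies, promoter activity and TRE leakiness, so a hippocampal ratio does not carry over to Purkinje cells.

1. Work in genomes. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

2. Combine 3 µl of undiluted amplifier, 1 µl of twofold-diluted marker and 1 µl of twentyfold-diluted driver. With your titres, this gives 1:30.

3. Prepare 1:10 and 1:100 by diluting the driver 6.7-fold and 67-fold instead. Hold the amplifier at 60% of every tube. Diluting a whole mixture lowers the genomes per cell, and activation can then fall disproportionately.

4. Inject about 250 nl into the cerebellar cortex, using replicate mice for each ratio. Avoid retro-orbital delivery, which is likely to label almost nothing even with abundant driver.

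5. After three weeks, section the tissue and examine native fluorescence. Spines should be visible without antibodies.

6. Count green cells among red Purkinje cells. If red is strong and green is scarce, add driver. If red is weak, investigate delivery or tropism, and consider another serotype if the cells remain unlabelled.

7. Select the ratio that separates arbors slightly away from the injection centre, where labelling is less crowded.

At 1:30, plan for something like one transduced Purkinje cell in ten, sometimes just one or two per section. Some granular layer interneurons will probably appear, but essentially no granule cells. The cerebellar starting ratio rests on little evidence, so let your pilot decide. If training runs for many weeks, also check cell health, because prolonged tTA and Flpe expression may be toxic.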